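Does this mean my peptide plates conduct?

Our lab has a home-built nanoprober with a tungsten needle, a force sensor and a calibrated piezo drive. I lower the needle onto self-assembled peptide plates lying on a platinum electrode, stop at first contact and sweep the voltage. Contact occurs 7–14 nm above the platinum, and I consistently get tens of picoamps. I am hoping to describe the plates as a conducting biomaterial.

Most people would say yes, because 7 nm is too far to tunnel. That overlooks leakage between a sharp probe and the electrode beneath it, which in conductive AFM can imitate conduction up to roughly 20 nm. Your needle has the same geometry. The mechanism is unsettled and experience is mixed, with far shorter limits on some instruments, so test your prober directly.

Mount a known insulator and a known conductor, such as vaterite and gold particles, on platinum, covering your plates' heights and beyond. Dry them and your sample under vacuum overnight, then measure in dry gas with unchanged needle type and settings. About 100 sweeps on bare platinum will show your conductance ceiling.

At each point, subtract the platinum's z position from the contact position, fit dI/dV around zero volts, and retract before moving. Plot slope against that height. **Only plates above the height where the insulator goes silent and the conductor remains high can be judged.**

Lower points establish neither conduction nor insulation. Thicker, unbroken plates can supply supporting evidence, but avoid loose stacks, whose poor contacts can hide conduction.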